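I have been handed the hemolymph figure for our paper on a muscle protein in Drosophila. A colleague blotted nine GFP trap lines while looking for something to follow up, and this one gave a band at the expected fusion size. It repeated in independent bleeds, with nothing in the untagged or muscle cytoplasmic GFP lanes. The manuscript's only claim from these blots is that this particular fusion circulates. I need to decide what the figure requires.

One line out of nine catches my eye, so I should check whether anything rests on that fraction. If we were grading the original selection, or saying that the other eight stay in the tissue, I would need to know how often this blot misses proteins that really circulate. That would mean running several established hemolymph proteins with similar tags and comparing detection rates.

Our manuscript claims just one positive, though. However many other fusions the antibody overlooks, this band is still there, and a sensitivity estimate would not change the sentence it supports.

What matters is whether the band could be spurious. It has the predicted size and recurs in independent samples. Its absence from untagged larvae argues against antibody background, and the clean cytoplasmic GFP lane argues against muscle contents spilling during the bleed.

I will assemble the ordinary figure, with the candidate, both controls and size markers, and put the number of repeats in the legend. I will draw no conclusion about the remaining lines, and I have no extra stocks to order.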